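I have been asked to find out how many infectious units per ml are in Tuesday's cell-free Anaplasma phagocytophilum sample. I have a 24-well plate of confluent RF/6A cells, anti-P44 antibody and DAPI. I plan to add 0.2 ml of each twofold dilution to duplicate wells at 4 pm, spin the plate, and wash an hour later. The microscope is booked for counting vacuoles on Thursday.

Above all, I must add chloramphenicol to 105 µM (34 µg/ml) in every well at 8 am on Wednesday, 16 h after inoculation. By about 10 am the vacuoles would begin expelling their bacteria, a process that depends on bacterial protein synthesis. Without the drug, I would lose original vacuoles and pick up small new ones, and by evening my count could be only about a quarter of what it should be. That fraction is too rough to correct with afterward.

I will leave the drug on until 4 pm, then fix for 10 min in ice-cold methanol. For each dilution with under 50 vacuoles per 40× field, I will average the vacuoles stained by both P44 antibody and DAPI across four fields. My titer is that mean × (well area ÷ field area) × fold dilution ÷ 0.2 ml.

The counts ought to halve down the series. Clusters of single-bacterium vacuoles would suggest I treated too late. Since the schedule comes from one strain, I would then test hourly supernatants on fresh cells and treat about two hours before infectivity appears.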